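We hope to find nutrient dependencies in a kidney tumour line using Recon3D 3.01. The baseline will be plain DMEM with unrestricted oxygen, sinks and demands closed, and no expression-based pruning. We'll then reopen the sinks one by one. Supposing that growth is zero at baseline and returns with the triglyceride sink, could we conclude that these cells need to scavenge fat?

Overzealous pruning often creates false dependencies, but you aren't pruning. Your inference does, however, treat rescue by an artificial source as evidence of a biological need. A model responds identically whether the cell lacks a pathway or its builders left out a bookkeeping reaction, and invented, generic metabolites depend on just such reactions.

Here the triglyceride delivers three generic acyl groups, Rtotal, Rtotal2 and Rtotal3, to phospholipid synthesis. You would see this rescue whichever cell line you had in mind, and would be reporting a property of the file as a tumour vulnerability.

So you couldn't draw that conclusion. Recon3D 3.01 makes fatty acyl-CoAs but never converts them into those groups, an omission that the open sink ordinarily disguises. Before screening, add a reversible cytosolic pool in which stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA, one apiece, form four Rtotal-CoA. Link that reversibly to Rtotal2-CoA and Rtotal3-CoA. Check that each donor is producible, since choosing linoleate would build a fat requirement straight back in. Confirm that nothing yields ATP or carbon with uptake closed, and use the repaired, growing model as your baseline.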